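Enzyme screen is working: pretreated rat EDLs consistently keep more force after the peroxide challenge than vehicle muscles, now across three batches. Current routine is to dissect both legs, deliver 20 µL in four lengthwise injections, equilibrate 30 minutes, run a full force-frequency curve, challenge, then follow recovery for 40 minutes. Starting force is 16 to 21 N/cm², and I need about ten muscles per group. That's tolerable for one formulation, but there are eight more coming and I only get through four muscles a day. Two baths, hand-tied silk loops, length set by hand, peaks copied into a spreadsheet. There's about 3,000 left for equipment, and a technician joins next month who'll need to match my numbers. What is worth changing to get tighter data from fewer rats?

I'd spend the effort on pairing and consistent handling. If you aren't already, randomise one leg to enzyme and the other to vehicle, alternate baths, and analyse within-rat differences in percentage of pre-challenge force, reporting absolute specific force too. Your three batches will give you the paired SD for recalculating group size. Screen each formulation in three or four rats, then confirm the best two in fresh animals.

Your four injections probably lower starting force and may add scatter, since even two lengthwise passes can cost roughly 30% through needle damage alone. Your loss may differ, so compare a few untreated, needle-only and vehicle muscles. Try fewer or shorter passes before reducing volume, checking spread with dye, then fix their number, length and direction. If untreated muscles are also weak, suspect a hypoxic core and use younger rats at 25°C.

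Replace the force-frequency curve with three maximal tetani, two minutes apart, and fix one recovery endpoint and your exclusion rules beforehand, such as baseline drift above 5%.

Buy a Hamilton syringe with a repeating dispenser and micrometer length adjusters, and script the peak extraction. Two more complete rigs would probably exceed your budget, but a cheap oxygenated holding chamber lets the next pair equilibrate while you record. Keep the time from injection to challenge constant.

Give the technician pre-tied loops and coded solutions, and split untreated pairs between you until forces agree within about 10%. Repeat with vehicle-injected pairs to match your needle technique. After that, one person should handle both legs of each rat.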